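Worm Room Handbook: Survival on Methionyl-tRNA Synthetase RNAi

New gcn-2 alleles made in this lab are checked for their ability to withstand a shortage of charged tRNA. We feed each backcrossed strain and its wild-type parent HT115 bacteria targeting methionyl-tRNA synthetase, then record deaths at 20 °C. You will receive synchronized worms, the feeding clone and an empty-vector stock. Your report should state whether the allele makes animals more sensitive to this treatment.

The result depends most on choosing a partial knockdown in steps 2 and 5. Maximal silencing can make a sensitive allele look normal, probably because even intact GCN-2 cannot make up for severe loss of an essential enzyme.

1. Start overnight LB cultures with ampicillin at 50 µg/mL and tetracycline at 10 µg/mL to maintain selection. Subculture in ampicillin only, since tetracycline during induction can impair RNAi.
2. Split the culture among 0.1, 0.25 and 1 mM IPTG for a wild-type pilot. Our default is 0.25 mM, but too few concentrations have been examined to call it optimal.
3. Use one induction time, between 2 and 4 hours, and one seeding density, because both can affect the delivered dose. Begin with plate IPTG equal to culture IPTG and adjust as needed. Stock 1 mM plates may undo a mild induction.
4. Transfer animals at late L4, since larvae exposed from hatching may arrest.
5. Adopt the condition that takes roughly 15–20% off wild-type lifespan. A reduction nearer 40% can leave little or no gap between strains. Recalibrate whenever you change clones, as some remain too harsh at 0.25 mM.
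6. Set up parent and mutant on both RNAi and vector, induced identically, so each has its own baseline. Include a second dose where possible. Allow around a hundred worms or more per treated group, because the gap may be only about a tenth of lifespan.
7. Collect parallel samples for qRT-PCR, because unequal silencing could mimic altered sensitivity.
8. Report a log-rank comparison of the treated strains and each strain's fractional loss, 1 − (treated mean lifespan / empty-vector mean lifespan). The latter helps separate sensitivity from a generally short life.
9. Review the curves before recording an allele as having no effect. When both fall early and overlap, repeat with less inducer. When neither departs from its control, repeat with more.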